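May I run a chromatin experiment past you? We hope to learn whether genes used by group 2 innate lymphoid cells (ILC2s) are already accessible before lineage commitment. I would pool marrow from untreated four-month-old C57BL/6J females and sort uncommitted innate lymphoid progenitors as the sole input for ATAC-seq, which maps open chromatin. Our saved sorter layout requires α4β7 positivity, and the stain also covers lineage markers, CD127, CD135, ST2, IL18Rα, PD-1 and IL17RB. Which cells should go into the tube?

Above all, collect the PD-1⁺ IL17RB⁻ cells from within your usual α4β7⁺ gate. Requiring them to lack IL17RB keeps out ILC2 precursors, whose chromatin could make ILC2 genes seem open before commitment.

To reach that plot, start with live singlets and discard cells bearing CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119. Choose CD127⁺ CD135⁻ α4β7⁺ events, followed by ST2⁻ IL18Rα⁺ events, which leaves the ST2⁺ ILC2s behind. Then display PD-1 against IL17RB. Sort into cold buffer and move promptly to preparing nuclei.

An α4β7 requirement does cause trouble when the target is the late ILC2 precursor. In marrow from resting adult C57BL/6J mice, that stage has little surface α4β7 and is partly cut away. Your only input is the uncommitted progenitor, which stains brightly for α4β7 in those very animals, so the reason for the loss is absent. Load the saved layout and sort as planned.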